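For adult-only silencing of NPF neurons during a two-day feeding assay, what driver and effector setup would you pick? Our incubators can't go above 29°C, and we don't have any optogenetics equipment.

I'd use NPF-GAL4 with UAS-Kir2.1 and tub-GAL80ts. Your 29°C is enough to relieve GAL80 repression, and Kir2.1 suits sustained silencing. Shibire-ts is less dependable at that temperature.

Raise the flies at 18°C, then move adults aged three to five days to 29°C for about 48 hours before the assay and keep them there throughout. Use GFP-tagged Kir2.1 so you can confirm in a few brains that expression is absent before the shift and present when the assay starts. If it's weak, induce for another day. Check the temperature at the shelf, since running a degree low can weaken induction.

Heat changes feeding, so your main comparisons are driver-only and effector-only controls given the same shift, with an uninduced set at 18°C to check for leak. If you use capillaries, humidify the chamber and include fly-free evaporation blanks.

NPF-GAL4 also labels gut endocrine cells, which influence feeding themselves. Before attributing an effect to neurons, check that it disappears with nSyb-GAL80, or repeat it with a brain-restricted driver.

If Kir2.1 makes the flies sick, substitute tetanus toxin, with its inactive form as a control, though it may not fully block peptide release. If the heat is the problem, auxin-inducible GAL80 (AGES) works at 25°C, but auxin can affect feeding, so all controls must receive it too.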